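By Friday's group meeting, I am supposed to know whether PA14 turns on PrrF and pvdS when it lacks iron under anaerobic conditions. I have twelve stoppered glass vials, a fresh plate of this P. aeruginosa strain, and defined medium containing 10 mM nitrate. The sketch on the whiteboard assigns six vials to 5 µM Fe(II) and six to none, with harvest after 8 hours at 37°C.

I will put iron in all twelve vials and restrict six with 10 µM calprotectin, which binds Fe(II). All get 1 mM calcium to tighten that binding, and controls get equal buffer. The whiteboard design would probably yield stalled, iron-depleted cells with nearly unchanged transcripts, tempting me to conclude that PA14 cannot respond. With the protein, I expect division to continue and both genes to come on strongly. This has not held uniformly across labs, so I will plate for viable counts and confirm PrrF induction before calling anything starved.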